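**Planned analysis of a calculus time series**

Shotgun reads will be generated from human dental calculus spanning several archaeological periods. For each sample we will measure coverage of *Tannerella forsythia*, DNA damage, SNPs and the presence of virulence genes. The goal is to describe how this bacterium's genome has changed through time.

Species identification will come first, since relatives also map to this reference. One, *Candidatus* Tannerella abscondita, lacks prtH and forsylisin in its assemblies, so pooling species would likely mimic gene gain.

We will assemble genomes, cluster them with genus-wide references at 95% average nucleotide identity, and check clusters against a phylogeny. Every sample will be mapped to *T. forsythia* alone, then competitively with this relative and the *T. serpentiformis* group. Where many reads move and non-damage mismatches drop, we will separate species and flag mixtures. Only within-species differences will be interpreted as change through time.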